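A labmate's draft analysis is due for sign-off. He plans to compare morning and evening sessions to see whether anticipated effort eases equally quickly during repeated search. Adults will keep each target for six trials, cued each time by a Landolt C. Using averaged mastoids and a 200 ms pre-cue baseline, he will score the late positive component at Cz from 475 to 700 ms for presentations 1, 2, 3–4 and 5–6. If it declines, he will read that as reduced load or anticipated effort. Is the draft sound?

The draft is sound. The circumstance in which I would challenge this interpretation is repeated search cued by photographs of objects. In adults doing that task, the late window is generally negative and rises over consecutive presentations, although responses get faster, errors become rarer and contralateral delay activity shows less being stored. Equating positivity with effort there suggests a growing burden that the other measures contradict.

His participants will be cued with Landolt Cs. These produce the usual late positive component, which declines as the target repeats, so the conventional score and its conventional reading are appropriate.

The rest of the plan fits his question. Keeping the first and second presentations separate captures the initial change, and pooling the later ones gives steadier averages for the remainder of the run. Whether effort eases at different rates in the morning and evening is then a matter of the interaction between session and presentation.

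I recommend signing off the draft as written and comparing the decline at Cz between the two sessions.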